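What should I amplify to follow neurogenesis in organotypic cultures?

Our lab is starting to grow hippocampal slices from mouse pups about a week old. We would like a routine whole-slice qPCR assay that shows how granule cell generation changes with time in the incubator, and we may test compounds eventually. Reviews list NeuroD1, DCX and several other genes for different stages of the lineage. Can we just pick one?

They aren't interchangeable in a dish. Pick DCX, with Hes5 as a second target. In untreated cultures both fall to around half within three days and eventually to 20–30%. NeuroD1, despite its stage specificity in the living brain, can look unchanged in bulk RNA for two weeks while about 90% of granule cell production disappears.

Pool four to six slices per sample at cutting and around days 1, 3, 7 and 15. The fresh sample is essential because the decline starts quickly. With ΔCt defined as target minus reference Ct, the percentage remaining is 100 × 2^−(ΔCt − mean day 0 ΔCt). It shows the trend but understates the neuronal loss.

Data on this are sparse, so verify it once yourself. Expose parallel cultures to BrdU over days 0–2 or 7–9, wait 14 days, and score BrdU/Prox1 double-labeled cells per dentate area. A usable transcript falls when these counts do.

Revalidate for every compound. Anti-inflammatory drugs can make DCX disagree with other readouts, so any apparent rescue needs counts of newborn cells.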